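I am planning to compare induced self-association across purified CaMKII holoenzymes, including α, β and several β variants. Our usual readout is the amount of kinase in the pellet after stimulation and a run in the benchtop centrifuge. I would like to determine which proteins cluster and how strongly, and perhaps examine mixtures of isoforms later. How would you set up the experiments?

Make 100,000 × g your main assay force. A benchtop spin at 16,000 × g collects α clusters but leaves most β clusters behind, so a protein that self-associates can be scored as one that does not. Good pelleting of α offers no protection against this error. The stronger spin brings down some free holoenzyme, but you can measure that background, whereas you cannot calculate your way back to uncollected clusters.

1. Centrifuge every stock at 100,000 × g for 45 min at 4 °C and keep the supernatant. Aggregates that survive a milder clearing could otherwise appear in your assay pellets.
2. Set up induced reactions containing 0.5 µM kinase, 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. Use low-salt buffer at pH 6.4 and allow 5 min at room temperature.
3. Give each protein a non-induced control in EGTA at pH 7.4, with calcium, calmodulin and ADP left out.
4. Sediment equal volumes at 100,000 × g for 30 min at 4 °C.
5. Run a duplicate set at 16,000 × g, where α serves as the positive control.
6. Quantify pellet (P) and supernatant (S). Present P/(P + S) for induced and control samples, together with the ratio between them.
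7. Confirm that the controls leave room for an increase. If they are mostly in the pellet, examine the stock again and reduce the spin time.

Proteins that respond at both forces form large clusters. Those responding only at 100,000 × g probably form smaller or less dense ones. Expect β to remain weaker than α even there. Test mixtures separately, because abundant α can bring β down at low speed and hide how β behaves alone.

The explanation based on size and density is an inference, and this force is not a proven optimum. Your paired spins will show which condition suits each variant.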